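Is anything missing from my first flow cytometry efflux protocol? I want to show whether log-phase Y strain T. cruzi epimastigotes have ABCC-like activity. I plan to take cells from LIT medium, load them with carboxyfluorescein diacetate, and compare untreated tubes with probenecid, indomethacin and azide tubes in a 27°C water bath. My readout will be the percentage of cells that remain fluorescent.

Turn that bath up to 37°C for both loading and efflux. Although your cells grow at 27°C, all three treatments move only a few of them into the fluorescent gate there, and you could conclude that they lack transport. At 37°C, expect around a third to a half to move.

For the inhibitors, use 7.5 mM probenecid or 600 µM indomethacin from start to finish. Cells spend 30 minutes in RPMI containing glucose and 5 µM dye, then 30 minutes in RPMI lacking dye. It is worth adding 200 µM MK-571, which outperforms both drugs.

Azide needs different handling. Give it at 40 mM for an hour beforehand, in glucose-free PBS at the assay temperature, and keep those cells and their controls in PBS for the remaining steps.

Include a dead-cell stain for every warm treatment, and sample right after loading to spot differences in starting brightness. Keep a second rack at 27°C, with its own control and gate, to describe transport where the cells grow. Use the 37°C rack to answer your question.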